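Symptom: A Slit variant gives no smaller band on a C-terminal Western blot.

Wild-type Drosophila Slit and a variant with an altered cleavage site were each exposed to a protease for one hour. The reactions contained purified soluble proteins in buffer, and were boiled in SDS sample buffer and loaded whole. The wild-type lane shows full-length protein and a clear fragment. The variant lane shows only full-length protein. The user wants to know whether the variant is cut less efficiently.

A missing band can mislead when a fragment is left behind during sample preparation. That is a concern with cleared embryo lysates, where Slit's C-terminal fragment may stay with the matrix. Embryo results are inconsistent across labs for unknown reasons, with a clear band near 80 kDa without collagenase in some hands and a band near 40 kDa mainly after collagenase in others. Anyone using embryos should check both sizes and the N-terminal fragment, followed by the medium, pellet and a collagenase digest.

These reactions, however, contained purified proteins and were loaded whole. There was no matrix and no discarded fraction, and the wild-type lane shows that the fragment is detectable. Collagenase would add nothing, so analyze the blot as usual.

1. Confirm that the reactions received equal amounts of Slit and protease. Run each substrate without protease to identify any pre-existing fragments.
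2. Check for even transfer with a total-protein stain.
3. Choose an unsaturated exposure. Use a dilution series of the wild-type reaction to establish the linear range and the faintest detectable fragment signal.
4. Measure the full-length and fragment regions in each lane, subtracting local background.
5. Calculate fragment / (fragment + full-length). This estimates the cleaved fraction if both forms transfer and are detected comparably. As a check, their summed signal should be close to that of the protease-free control.
6. Repeat with independent reactions, adding a time course if you need rates.

If the variant's full-length band persists while wild-type Slit is converted to fragment, conclude that the variant is cleaved less efficiently under these conditions. Report its cleavage as below the detection limit, and state the protease concentration and incubation time.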